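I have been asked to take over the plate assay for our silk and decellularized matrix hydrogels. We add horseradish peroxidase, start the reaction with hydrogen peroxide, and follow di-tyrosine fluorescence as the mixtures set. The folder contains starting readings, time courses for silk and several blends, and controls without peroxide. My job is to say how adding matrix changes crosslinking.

Each reading combines new di-tyrosine with the matrix's own glow, which can fade for roughly ten minutes once both reagents are in. More peroxide means more fading, so my starting readings and peroxide-free controls would miss it.

I need matrix-only wells at every concentration, with matching enzyme and peroxide. Timing may vary, so I'll find where their average bottoms out and count their gain from there. Then I'll compare each baseline-subtracted blend with that gain plus silk's. I won't assume additivity, since silk might lessen the fading or bond with matrix.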